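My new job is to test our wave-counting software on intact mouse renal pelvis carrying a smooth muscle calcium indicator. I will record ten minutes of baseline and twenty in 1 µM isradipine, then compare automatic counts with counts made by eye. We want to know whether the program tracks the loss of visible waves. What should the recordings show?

One inhibitor at one dose makes me pause, since a drug with two actions can have both charged to one target. Catalase, added to honey to destroy peroxide, also weakens the antibacterial effect of methylglyoxal, inflating peroxide's apparent share.

In the pelvis, isradipine's effect may include T-type block, while nicardipine at the same dose spares wave frequency and propagation, perhaps because Cav1.3 resists it. Anyone assigning channels needs several dihydropyridines across concentrations and a selective T-type blocker.

But that error requires a claim about channels, and I am making none. The program and I will score the same frames, whatever silenced them. I expect visible waves to disappear within about five minutes. I will use 1 µM isradipine alone, as planned, and check that the automatic count falls with mine.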